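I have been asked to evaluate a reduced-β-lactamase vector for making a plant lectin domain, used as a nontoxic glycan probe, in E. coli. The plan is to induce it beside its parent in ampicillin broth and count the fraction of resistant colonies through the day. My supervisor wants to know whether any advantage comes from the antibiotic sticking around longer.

Ampicillin cultures alone cannot answer that. With T7-driven GFP, a weakened marker spares the drug but improves retention just as much without it. That is not established for our protein, so I need my own comparison.

I will induce both vectors with and without ampicillin. At each sampling, I will divide selective by plain colony counts, using a plate dose that kills empty cells and spares that vector's carriers, then subtract parent from new. If the advantage shrinks in drug-free broth, I will say selection contributes. If it holds, I will call it independent of selection in that culture.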